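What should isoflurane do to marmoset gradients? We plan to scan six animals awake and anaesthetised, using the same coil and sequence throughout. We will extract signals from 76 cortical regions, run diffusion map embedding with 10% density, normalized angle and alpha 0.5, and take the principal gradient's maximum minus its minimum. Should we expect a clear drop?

Best answer: Hardware differences are the usual suspect in such comparisons, but your coil and sequence stay constant. I would look instead at how little information reaches the final measurement. When a procedure keeps a handful of the largest values and then compresses their similarities, distinct inputs may come out looking alike.

Each of your regions will keep seven or eight connections, losing weaker ones that might change with state. Normalized angle then turns cosine similarities of 0 and 0.5 into 0.5 and 0.67. This is probably why those settings can overlook contraction in macaques, although the explanation is untested. For marmosets it is only a suspicion, but you could get an unconvincing drop and wrongly decide that their gradient resists isoflurane.

To find out, plan to vary kernel and density widely, since cosine or denser matrices can expose macaque effects that the defaults miss. Alpha makes little difference there, so leave it. Commit now to cosine at 10% as primary, alongside normalized angle at 10%, 50% and 90%. If any graph is disconnected, raise density for every scan. Report all the standardized effect sizes. A contraction hidden by the defaults should point the same way across settings and be clearer in the alternatives.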